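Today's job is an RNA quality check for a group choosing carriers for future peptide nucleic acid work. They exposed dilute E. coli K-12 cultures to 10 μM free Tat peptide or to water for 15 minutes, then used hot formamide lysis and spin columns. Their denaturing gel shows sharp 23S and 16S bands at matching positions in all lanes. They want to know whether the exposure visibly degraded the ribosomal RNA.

Seeing Tat next to hot formamide makes me pause. When bacteria have received Tat joined to a PNA, that extraction can leave the large rRNAs running at the wrong apparent size, even after a column. In that case I would want treated cells lysed gently with lysozyme for comparison.

These cultures received only the peptide, though. The shift goes with the intact conjugate and isn't a known effect of Tat alone. With no PNA in any tube, I have no reason to extract again, and I can read the gel in the ordinary way.

I'll confirm that the lanes were loaded equally, then compare band position, sharpness and intensity against the water control. Degradation would weaken the large bands and leave fragments or trailing beneath them. The bands are sharp and aligned, so provided their intensities agree, I'll report no visible rRNA degradation at this dose and time.

That answer covers the peptide they tested. Once they have a conjugate, they will need to check the extraction on cells treated with it.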